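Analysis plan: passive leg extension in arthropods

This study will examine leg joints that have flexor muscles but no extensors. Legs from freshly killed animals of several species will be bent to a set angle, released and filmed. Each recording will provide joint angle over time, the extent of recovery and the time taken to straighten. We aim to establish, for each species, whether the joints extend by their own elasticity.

The primary outcome will be the recoil of a single joint with both adjoining segments cut open. Whole-leg recoil will not count toward either an elastic or a hydraulic classification, because a leg separated from the trunk may still hold hemolymph. Detached legs straighten quickly in both Lithobius forficatus and a Spirostreptus millipede, yet only the centipede's joints do so in isolation. Every species will therefore undergo joint isolation, regardless of coxal shape.

Animals will be killed with ethyl acetate and held in 1× PBS. Bends will be comparable between stages, counted and kept few, since repeated bending appears to slow the millipede's detached legs. Analysis will proceed in this order.

1. We will compare the attached leg with the same leg detached, coxa intact. Continued recoil will mean only that the trunk is unnecessary.
2. We will remove the coxa and record any change in extension time.
3. We will sever the two segments flanking the joint at mid-length and leave them open. Because this preparation cannot be pressurized, fast recoil will demonstrate elasticity.
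4. In joints that recoil, we will cut the membrane from the ventral side, sparing only the dorsal hinge, and retest to see whether extension depends on it.
5. Wherever opening a leg slows it, we will try to distinguish fluid loss from injury to elastic muscles or tendons. A fresh detached leg will receive a small vent away from joints and muscle attachments, and will be compared with an unvented leg given the same number of bends. If venting slows it, we will attempt to refill and seal it without inflation.

Joints that recoil quickly in step 3 will be reported as elastic, without excluding hydraulic assistance. For legs slowed by opening, we will credit trapped fluid if refilling restores speed, and will otherwise list the cause as unresolved.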